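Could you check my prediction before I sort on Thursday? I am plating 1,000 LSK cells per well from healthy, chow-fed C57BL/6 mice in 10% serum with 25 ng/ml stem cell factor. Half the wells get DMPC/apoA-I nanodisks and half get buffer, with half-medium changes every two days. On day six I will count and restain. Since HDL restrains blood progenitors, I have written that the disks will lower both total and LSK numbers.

I would predict that both counts will exceed buffer. HDL's suppressive reputation comes largely from mutant or fat-fed mice and LDL-stimulated cultures, where it may simply reverse cholesterol-driven proliferation. On normal sorted cells in conditions like yours, cargo-free disks can promote expansion without detectably stabilizing β-catenin. The evidence is limited, so titrate the disks across all six days. Multiply viable cells by their LSK fraction, then divide disk by buffer values for both counts within each independent sort. If you later add a cargo, keep these wells, because the carrier may supply part of its apparent benefit.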